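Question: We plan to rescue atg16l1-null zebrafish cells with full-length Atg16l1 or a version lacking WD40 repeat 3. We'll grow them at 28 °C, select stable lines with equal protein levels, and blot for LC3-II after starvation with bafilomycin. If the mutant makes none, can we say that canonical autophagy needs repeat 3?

Best answer: Poor expression is the usual objection, but your matched levels cover that.

What concerns me is the incomplete structure you leave behind, because leftovers can spoil an otherwise capable protein. A receptor displayed on yeast, for instance, can perform badly until a greasy end segment, probably causing aggregation, is trimmed off. Your six remaining repeats might likewise make a dispensable repeat look essential.

In HeLa cells, deleting one ATG16L1 repeat can be worse than deleting the domain, abolishing lipidation and blocking FIP200 binding although its site remains. Labs' findings are mixed, and for fish this is only a suspicion. Add a whole-domain deletion and compare FIP200 binding. That deletion can itself delay induction and reduce basal turnover, so measure flux at 0, 1, 3, 6 and 12 hours, plus unstimulated protein degradation. If it outperforms your mutant, suspect the remnant.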